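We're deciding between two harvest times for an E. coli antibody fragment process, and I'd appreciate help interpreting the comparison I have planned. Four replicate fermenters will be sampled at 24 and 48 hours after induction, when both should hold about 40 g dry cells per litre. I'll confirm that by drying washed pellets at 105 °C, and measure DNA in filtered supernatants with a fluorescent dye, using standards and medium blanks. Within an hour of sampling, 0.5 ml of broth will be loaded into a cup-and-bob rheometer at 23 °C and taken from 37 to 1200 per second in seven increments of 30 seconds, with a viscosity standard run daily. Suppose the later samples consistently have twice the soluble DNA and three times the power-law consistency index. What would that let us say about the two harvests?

Let's imagine we chose the wrong harvest even though the dry weights, blanks and viscosity standard all looked fine. Where could we have been misled?

One candidate is sample handling. Older cells might lyse while waiting or under shear, which a standard cannot reveal. But our top rate of 1200 per second, at a rough viscosity of 5 to 20 mPa·s, gives only about 6 to 24 Pa, far below what ruptures E. coli. Some leakage during an hour's wait is possible, but it would have to rival a whole extra day in the fermenter. Any shearing of long DNA would tend to shrink the difference.

Next, equal dry mass need not mean equal cell volume. At 40 g per litre, cells occupy roughly 15% of the broth. To triple viscosity by crowding alone, we would need something like 35 to 40%, which is implausible swelling. Released DNA and other polymers are a much better explanation, although we cannot assign the whole effect to DNA.

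Finally, we could overread the consistency index. It is the fitted viscosity at 1 per second, below our measured range, and it trades off against the flow index. If the flow index fell by 0.1, a tripled consistency index would mean about 2.1 times the viscosity at 37 per second and 1.5 times at 1200. We already have the curves to check this, so we should quote measured viscosities alongside both parameters.

We can reasonably conclude that, at matched biomass, the 48-hour broth has undergone more lysis and is thicker, particularly at low shear. It will probably be harder to clarify and bring more DNA into purification. That favours 24 hours for ease of processing, while the final choice depends on whether 48 hours gives enough extra recoverable fragment to compensate.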